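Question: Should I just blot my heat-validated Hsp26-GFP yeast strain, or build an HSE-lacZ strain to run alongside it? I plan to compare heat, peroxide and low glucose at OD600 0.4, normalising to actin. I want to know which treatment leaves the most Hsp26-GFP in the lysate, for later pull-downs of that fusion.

Best answer: Carrying a readout tested with one stimulus over to others can mislead, because a single target may reveal only some of its regulator's responses. Among heat-responsive Hsf1 reporters, HSE-lacZ can catch peroxide and nearly miss starvation, while tagged Hsp26 and Btn2 do the opposite, perhaps through promoter differences. Labs' findings are mixed, so anyone surveying Hsf1 activation should check both types against each stress.

That error requires the measured protein to be standing in for something else, however, and yours is the very thing you want. A faint band after peroxide means little fusion to pull down, whatever Hsf1 is doing. Just blot your existing strain, with the usual matched mocks, and choose the treatment giving the most Hsp26-GFP relative to actin.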